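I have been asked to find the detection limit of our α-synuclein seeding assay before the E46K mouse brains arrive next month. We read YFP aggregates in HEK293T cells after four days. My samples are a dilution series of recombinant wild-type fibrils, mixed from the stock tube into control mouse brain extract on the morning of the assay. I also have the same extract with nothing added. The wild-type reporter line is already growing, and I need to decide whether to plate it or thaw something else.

I should plate the wild-type line as usual. A matching reporter can miss seeds that formed in a brain, possibly because slow aggregates cannot keep up with cell division. That is why E46K mice given E46K fibrils call for full-length E46K,A53T–YFP. My samples contain brain extract, but their seeds come straight from the stock tube, and recombinant wild-type fibrils readily seed the wild-type reporter. I will divide aggregate fluorescence by cell count and find the lowest dose that reliably exceeds extract alone. That limit will apply to these fibrils in this line.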